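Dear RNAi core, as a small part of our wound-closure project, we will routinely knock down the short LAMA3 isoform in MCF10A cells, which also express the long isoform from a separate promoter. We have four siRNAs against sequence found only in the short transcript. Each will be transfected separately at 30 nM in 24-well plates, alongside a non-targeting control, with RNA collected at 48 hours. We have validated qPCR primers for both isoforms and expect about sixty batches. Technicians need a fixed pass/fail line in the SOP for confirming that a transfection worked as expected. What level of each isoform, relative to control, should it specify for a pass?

We should think about what could make a good transfection look bad, or a bad one look good. A fall in the short transcript could come from poor RNA recovery or differences in confluence, but reference-gene normalisation and a same-plate non-targeting control deal with most of that. Primer cross-reaction could conceal knockdown, though our validated assays make this unlikely. At 30 nM and 48 hours, a 70% reduction is a reasonable conventional requirement.

The long isoform needs more thought. Since none of our siRNAs targets it, we might be tempted to demand that it stay near 100%. Unique sequence does protect it from intended cleavage, and human cells lack the amplification machinery that spreads silencing into shared sequence. But that does not guarantee unchanged expression. The short isoform contributes to laminin-332, which MCF10A cells deposit and adhere to, so losing it could alter signalling and feed back on the other promoter. The short-specific sequence also lies within an intron of the long precursor, although predominantly cytoplasmic silencing makes that a smaller concern.

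If the long isoform moved, then, we could be seeing an off-target effect, culture variation or a real consequence of successful knockdown. Nothing stated tells us whether it will move, and none of these would mean delivery had failed. Our four separate siRNAs help distinguish them, since a shared shift tracking knockdown suggests biology, while one peculiar to a single sequence suggests an off-target effect. An assumed window could repeatedly reject good transfections over sixty batches.

Let's specify a pass as short isoform at or below 30% of the normalised non-targeting control, for each siRNA, with no pass/fail limit on the long isoform. Record its level for all four siRNAs, because a secondary change is an unproven risk to interpreting wound closure. We can be fairly confident this rule identifies working transfections.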